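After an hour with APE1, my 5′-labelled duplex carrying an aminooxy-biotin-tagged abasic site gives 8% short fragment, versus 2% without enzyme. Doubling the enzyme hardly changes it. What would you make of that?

My best guess is that the tagged site largely resists APE1 in this buffer, and the extra six percentage points come from a small untagged fraction. Aminooxy adducts hinder incision, and a plateau despite more enzyme suggests an exhausted susceptible minority or a slow, enzyme-saturated reaction.

Run a time course from 5 to 120 minutes beside untagged abasic duplex, which should cut completely. An early burst followed by a plateau supports incomplete tagging, while a steady rise suggests slow cleavage of the adduct. If the control also stalls, check magnesium and annealing.

To confirm, treat an aliquot with mild alkali, which cleaves untagged sites and should give about 8% too. If so, retag with fresh reagent, around 5 mM for an hour or two at 37°C, and desalt before repeating.

Before calling it resistant, try 20 nM APE1 at pH 6.8 with 0.1 mM MgCl2 and no EDTA. High magnesium suppresses incision of peptide-thiazolidine abasic adducts, though yours may differ. If cleavage rises, check with a 3′ label that the downstream fragment retains the tag.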